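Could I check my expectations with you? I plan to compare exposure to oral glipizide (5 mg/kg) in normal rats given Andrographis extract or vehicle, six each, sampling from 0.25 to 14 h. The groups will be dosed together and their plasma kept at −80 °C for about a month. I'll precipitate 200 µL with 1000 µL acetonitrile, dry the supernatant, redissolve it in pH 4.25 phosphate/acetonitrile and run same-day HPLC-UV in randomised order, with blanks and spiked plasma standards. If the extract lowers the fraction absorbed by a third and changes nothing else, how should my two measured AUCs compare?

With linear kinetics, AUC is the dose multiplied by bioavailability and divided by clearance. Your dose and clearance are the same in both groups, so absorbing a third less should lower exposure by a third. Because the absorption rate is also unchanged, the whole curve shrinks by that factor at every time point. Stopping at 14 h therefore leaves out the same proportion of each curve, and the trapezoidal approximation treats both alike.

Could the sample handling distort that ratio? Glipizide is heavily bound to albumin, so I would ask whether some goes down with the pellet. Five volumes of acetonitrile should denature the protein and release the drug well, though, and your spiked plasma standards go through the same precipitation and drying, which corrects for proportional losses. Recovery would have to differ between the groups to shift the comparison, and nothing here suggests it would. A month at −80 °C should cause little degradation, and both sets share that storage. Randomising a same-day run keeps detector drift from favouring either group.

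With six rats each, variation between animals will move the observed ratio somewhat, but in no particular direction. You should expect the extract group's mean AUC from 0 to 14 h to be about two thirds of the vehicle group's, or roughly 33% lower.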